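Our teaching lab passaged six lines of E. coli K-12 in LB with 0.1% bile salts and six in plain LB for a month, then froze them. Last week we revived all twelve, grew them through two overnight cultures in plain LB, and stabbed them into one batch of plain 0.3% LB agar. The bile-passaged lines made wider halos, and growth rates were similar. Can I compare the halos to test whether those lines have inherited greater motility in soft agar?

Yes, the usual comparison answers your question. Halo size becomes misleading when bile salts are an ingredient of some plates, because even 0.1% can soften 0.3% agar and ease the cells' passage. All your lines were tested in the same bile-free medium, so they faced equivalent gels and no agar adjustment is needed.

Testing previously exposed cells on plain plates can miss a temporary response that subsides after bile is withdrawn. You are asking about an inherited difference, however, which should persist through your two overnight cultures.

Measure each halo along two perpendicular axes at the same incubation time, before any reaches the plate edge. Average the replicate plates to obtain one value per line. Then compare the six bile-passaged values with the six control values using Welch's t-test, and show every line alongside the mean difference and its confidence interval. The line is your independent replicate.

If the difference holds, the similar growth rates support reporting it as a heritable increase in soft-agar motility, measured in the absence of bile.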